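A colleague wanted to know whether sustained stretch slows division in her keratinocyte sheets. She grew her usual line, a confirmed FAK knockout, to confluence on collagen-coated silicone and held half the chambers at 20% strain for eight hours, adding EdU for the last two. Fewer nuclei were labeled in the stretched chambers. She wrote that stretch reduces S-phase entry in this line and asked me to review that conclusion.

Counts like these reflect load on both cell junctions and matrix adhesions. When matrix loading activates growth-promoting focal adhesion kinase (FAK), it can hide junctional inhibition, even with few visible adhesions, so FAK must be inhibited before and throughout stretch. Her cells have no FAK, however, so her plain comparison stands. She should divide stretched by static EdU fractions within each experiment and summarize the log ratios. Results on junctional load vary between labs, so before crediting junctions she should check that α-catenin knockdown removes the drop.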